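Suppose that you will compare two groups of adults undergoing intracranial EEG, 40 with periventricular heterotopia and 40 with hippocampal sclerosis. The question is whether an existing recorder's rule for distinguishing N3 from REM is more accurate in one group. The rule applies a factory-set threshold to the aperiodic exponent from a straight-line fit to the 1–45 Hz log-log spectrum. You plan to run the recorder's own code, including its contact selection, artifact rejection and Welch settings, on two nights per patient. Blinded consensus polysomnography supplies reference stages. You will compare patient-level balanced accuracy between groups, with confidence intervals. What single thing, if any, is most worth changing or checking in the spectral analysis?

My first concern is that intracranial spectra often bend within 1–45 Hz. That range spans only about 1.65 decades, so a knee near 10 Hz, or strong delta activity in N3, could shift the fitted exponent by several tenths, enough to cross a fixed threshold. If I were interpreting the exponent physiologically, I might need a different model. But I'm measuring how often this recorder's rule gets the stage right. Errors caused by its straight line belong in that result, and fitting a knee would evaluate a different classifier.

Spikes, pathological slowing and electrode placement could produce similarly large shifts, and could well differ between heterotopia and hippocampal sclerosis. Again, I'm using the recorder's own contact selection and artifact rejection, so whatever gets through contributes to its real performance in those patients. I couldn't attribute a difference to the tissue itself, but the question doesn't require that. Running its own code and Welch settings also removes the risk of a mismatched reimplementation.

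Could spectral noise or unequal stage durations distort the comparison? Two nights should usually provide a couple of hundred 30-second epochs of each stage, even with disturbed hospital sleep. At 80% sensitivity, that means a standard error of about three percentage points per stage, somewhat more with serial correlation. Balanced accuracy weights the stages equally, and comparing patients avoids treating epochs as independent. If the between-patient standard deviation is around ten points, which is a guess, 40 per group gives a 95% interval of roughly plus or minus 4.5 points on the difference. Small differences may remain unresolved, and the interval will show that. Blinded polysomnography keeps the rule's output from influencing the reference.

I see no material risk that the spectral analysis will misrepresent this rule's accuracy in the two groups. I'll run it as planned.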